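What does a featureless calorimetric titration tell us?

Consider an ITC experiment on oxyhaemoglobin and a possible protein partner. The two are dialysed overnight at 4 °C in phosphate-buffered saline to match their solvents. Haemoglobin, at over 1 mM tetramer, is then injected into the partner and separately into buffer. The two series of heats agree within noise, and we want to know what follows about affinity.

Each blank-corrected heat is approximately q = VΔHΔ[complex], where V is cell volume and ΔH is binding enthalpy. Complex formation requires intact surfaces, so q approaches zero as these are lost, whatever the native affinity.

Oxyhaemoglobin autoxidises even when cold, and higher concentrations and longer waits yield more oxidants. These probably damage binding surfaces, although the evidence is indirect and narrow.

Before inferring anything, therefore, repeat with fresh proteins. Either include 1 mM β-mercaptoethanol throughout dialysis, or promptly titrate partner into freshly gel-filtered 20–40 μM haemoglobin. Recovered binding exposes a false negative.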